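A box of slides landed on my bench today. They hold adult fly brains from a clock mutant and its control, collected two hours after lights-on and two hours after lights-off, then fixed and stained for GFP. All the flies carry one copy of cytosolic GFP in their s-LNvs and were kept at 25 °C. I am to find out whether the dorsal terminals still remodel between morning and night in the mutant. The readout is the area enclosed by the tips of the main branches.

An outline drawn around the main branches measures gross arbor spread, and fixed tissue is suitable for that.

I would need a different preparation if I were counting protrusions. Living s-LNv boutons carry many thin filopodia that vanish on fixation, even though the arbor keeps its shape. Those have to be counted by native fluorescence in freshly dissected, unfixed brains. My outline does not include them, so their loss does not affect my answer. Fixation also helps here, because it catches many flies within one short circadian window.

Membrane-targeted reporters and temperature may both influence remodelling, but these flies share a cytosolic label, a copy number and a temperature.

I will therefore use the slides as they are. I will have the labels coded, collect confocal stacks with constant settings and orientation, and outline each projected arbor by the same rule. Where both hemispheres are usable, I will average them to get one value per brain. Then I will test whether the change from morning to night differs between genotypes.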